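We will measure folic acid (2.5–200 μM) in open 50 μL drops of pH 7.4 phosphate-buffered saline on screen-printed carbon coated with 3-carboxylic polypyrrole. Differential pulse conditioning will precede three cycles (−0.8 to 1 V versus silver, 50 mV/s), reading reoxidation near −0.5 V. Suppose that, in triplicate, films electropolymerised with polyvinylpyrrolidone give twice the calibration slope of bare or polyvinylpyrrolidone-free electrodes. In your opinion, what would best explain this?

I'll follow the folate, which at pH 7.4 is a soluble anion. It reaches the electrode, adsorbs, is reduced to a dihydro form at the negative end of the sweep, and gives my peak when reoxidised. Product that diffuses away is lost, so accessible surface and retention both matter. The film's carboxylates should repel folate, consistent with the polymer alone giving no gain.

Could oxygen intercept the product? At roughly 0.25 mM it is plentiful, and its reduction also adds background current. But background mainly shifts the intercept, and every electrode sees the same air-saturated buffer. To double the slope, oxygen would have to remove at least half the signal on both controls while largely sparing the polyvinylpyrrolidone film. That seems unlikely.

Evaporation also concentrates my open drop, but three cycles take under four minutes. Even with conditioning, I estimate a loss of roughly several percent, shared by all electrodes, whereas I would need half the volume to disappear.

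My best explanation is that polyvinylpyrrolidone guides polymer growth into a finer, more porous film, providing more electrically accessible surface on which folate accumulates and reacts. Retained polyvinylpyrrolidone may help through hydrogen bonding. I would read the doubling as a real sensitivity gain, although the slope alone cannot separate extra area from stronger adsorption or faster electron transfer.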